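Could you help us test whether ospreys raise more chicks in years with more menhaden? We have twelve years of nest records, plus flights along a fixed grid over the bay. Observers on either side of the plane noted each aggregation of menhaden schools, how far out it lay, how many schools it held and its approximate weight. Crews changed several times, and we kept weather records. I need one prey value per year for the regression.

Your regression depends on that prey value, so first establish whether distance actually costs you any fish.

1. Add up schools and biomass within equal-width distance bands, for all years together and each separately. Compare these with the number of aggregations. Observers can record one nearby aggregation as two while merging distant ones, which imitates poor detection. Correcting for that would invent prey, perhaps by different amounts for different crews.

2. Let the totals choose the model, bootstrapping transects to judge how flat they really are. If they hold steady to distance w, calculate strip density as biomass within w divided by 2wL, where L is that year's distance searched. Confirm that smaller widths agree. If they drop, shrink w or fit school-level detection.

3. Calibrate observers where you can, then model biomass per sighting (gamma) and sighting counts (Tweedie, with log effort and log observer efficiency as offsets), using log links and weather covariates. Multiply the predictions at common conditions and sum with area weights.

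4. Regress chick production on this relative index, carrying through the uncertainty from both models.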